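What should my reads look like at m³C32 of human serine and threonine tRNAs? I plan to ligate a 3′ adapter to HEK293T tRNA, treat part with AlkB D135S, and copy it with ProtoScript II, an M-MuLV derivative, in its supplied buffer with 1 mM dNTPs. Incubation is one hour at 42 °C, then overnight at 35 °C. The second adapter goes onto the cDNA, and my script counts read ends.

Most people would warn you about losing truncated products, but ligating the second adapter to the cDNA keeps them.

I would look instead at the script, which builds in a forecast of how the enzyme will behave. If that forecast comes from the enzyme's family, it is weakly founded. A polymerase that is accurate on normal RNA, or blocked by one modification, may pass another quite readily. Expect an M-MuLV enzyme to halt at m³C, count only halts, and every molecule that it reads through will look unmodified. You could report little methylation at heavily methylated sites.

Under your conditions, expect plenty of read-through with strong misincorporation, mainly C-to-T. For unknown reasons, ProtoScript II actually stops less at m³C than error-prone HIV-1 RT, and gives marginally more mismatches than that enzyme or the m¹A-evolved RT-1306, though the ranking has narrow support.

Keep the reaction, including 10 mM DTT, and change the script to calculate non-C calls divided by coverage at each cytidine. Begin by requiring 20 reads, 20% mutation and a drop of at least half after AlkB.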